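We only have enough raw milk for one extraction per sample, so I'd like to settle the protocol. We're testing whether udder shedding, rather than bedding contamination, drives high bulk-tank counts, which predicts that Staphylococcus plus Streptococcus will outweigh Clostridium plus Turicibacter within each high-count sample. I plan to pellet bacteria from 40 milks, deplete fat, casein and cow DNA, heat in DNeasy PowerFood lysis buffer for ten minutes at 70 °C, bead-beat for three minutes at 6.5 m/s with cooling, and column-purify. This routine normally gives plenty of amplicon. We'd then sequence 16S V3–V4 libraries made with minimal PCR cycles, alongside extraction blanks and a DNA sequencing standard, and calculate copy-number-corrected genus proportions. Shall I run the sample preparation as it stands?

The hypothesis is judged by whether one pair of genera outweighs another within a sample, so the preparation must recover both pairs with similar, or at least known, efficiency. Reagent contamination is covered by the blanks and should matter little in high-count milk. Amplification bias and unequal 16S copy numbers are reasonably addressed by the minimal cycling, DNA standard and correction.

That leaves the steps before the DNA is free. The central issue there is whether lysis without any wall-digesting enzyme treats the two pairs alike. Thick-walled cocci may survive the beads, as may spores from bedding. Abundant amplicon would conceal either loss, and a standard supplied as DNA never undergoes lysis.

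First principles leave the net bias open, and only experimental evidence from raw milk indicates its usual direction. Staphylococcus and Streptococcus tend to take a smaller share after vigorous beating alone than when enzymatic digestion comes first, perhaps because some of their walls remain intact. Here that would push the ratio toward bedding contamination and could wrongly count against udder shedding.

The preparation should therefore be amended. Incubate each pellet in 450 µL lysis buffer containing lysozyme and 100 U mutanolysin at 37 °C for 30 minutes. Add 10 µL proteinase K at 12.5 mg/mL, hold at 55 °C for another 30 minutes, and continue with heating, beating and purification.

This advice rests on sparse evidence, and laboratories disagree about the best lysis. Before using any study milk, process a whole-cell mock of the four genera in separate milk, with and without the enzymes, and verify that the amended method approximates its known proportions.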